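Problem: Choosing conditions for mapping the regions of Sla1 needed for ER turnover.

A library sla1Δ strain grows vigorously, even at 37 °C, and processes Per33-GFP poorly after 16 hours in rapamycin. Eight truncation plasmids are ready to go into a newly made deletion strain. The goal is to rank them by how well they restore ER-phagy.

The usual approach ranks constructs by overnight cleavage, but that may simply rank survival. Such vigor is unexpected without Sla1 and suggests, without proving, suppression. Expect a sicker remake, since severe actin-patch mutants such as fresh end3Δ die extensively overnight in rapamycin.

Measure the new host's viability early and late. If it dies, express the truncations in an Sla1 degron strain. Give 250 µM auxin for 90 minutes, verify depletion, and add 200 ng/mL rapamycin. Rank constructs by the rise in the percentage of Atg11 puncta carrying Atg40 over three hours.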